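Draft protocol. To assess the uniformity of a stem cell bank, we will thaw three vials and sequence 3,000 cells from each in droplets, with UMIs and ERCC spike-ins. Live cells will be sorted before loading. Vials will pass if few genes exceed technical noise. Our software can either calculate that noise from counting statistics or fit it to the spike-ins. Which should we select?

Comments. Dead cells are the usual worry after thawing, but your sort deals with them.

The second option assumes that a value established in one population holds in another. Where they differ, the answer is pulled toward the first. Respiratory inhibitor doses taken from human cancer cells can similarly underdose mouse melanoma cells.

Your source population is the spike-ins, which can be much noisier than endogenous RNA, for unexplained reasons. Their generous allowance could pass a heterogeneous vial. Choose the calculation, since endogenous technical noise can be almost exactly Poisson at a given depth.

1. Delete spike-in rows, then total the counts, N, for each of the n cells.
2. From each gene's counts k, obtain M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1).
3. Since experience varies among labs, check that droplets of homogeneous RNA give V close to M.
4. Judge V/M against Poisson(N × M) simulations. Base acceptance on effect size too, because even cultured lines exceed this baseline.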